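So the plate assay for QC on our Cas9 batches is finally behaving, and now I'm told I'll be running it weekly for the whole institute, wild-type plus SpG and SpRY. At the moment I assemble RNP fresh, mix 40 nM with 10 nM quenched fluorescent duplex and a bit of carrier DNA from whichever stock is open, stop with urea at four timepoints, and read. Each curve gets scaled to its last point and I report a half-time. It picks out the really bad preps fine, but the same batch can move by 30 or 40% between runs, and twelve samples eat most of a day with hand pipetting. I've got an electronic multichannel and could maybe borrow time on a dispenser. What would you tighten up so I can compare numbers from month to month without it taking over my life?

I'd fix the carrier first. DNA competes for Cas9, especially SpG and SpRY, and sheared genomic DNA can inhibit far more than the same mass of plasmid, so changing stocks could explain much of your drift. Aliquot one large lot, titrate it once, and fix a concentration at which all three enzymes still cut well. Aliquot guide and substrate too, and standardize assembly time and reaction temperature.

Next, stop scaling to the last point, which makes slow or incomplete reactions look faster. Scale to uncut and fully cleaved controls in the same urea mix. Report endpoint and half-time relative to a reference batch of each variant, kept in single-use aliquots at −80 °C.

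To save labor, try reading continuously, starting duplicates with the multichannel. Cas9 holds its products, though, so your signal may need urea. If so, transfer whole rows into prefilled stop plates at six timepoints and read once. Borrow the dispenser only for prefilling.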